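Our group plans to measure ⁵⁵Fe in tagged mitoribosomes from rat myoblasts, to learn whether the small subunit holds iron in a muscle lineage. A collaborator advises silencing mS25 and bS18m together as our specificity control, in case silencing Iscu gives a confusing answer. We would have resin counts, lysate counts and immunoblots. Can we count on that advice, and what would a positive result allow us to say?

Yes, it is a sound way to test whether the iron belongs to the particle, though its track record is in human HEK293 cells. There, removing these two cluster-ligating subunits takes a signal of roughly three times background down to background, with cellular ⁵⁵Fe staying similar. Their loss impairs small-subunit assembly, so a drop won't locate the iron at particular cysteines.

Your collaborator's concern is that cells without a core assembly factor accumulate iron, which may push pull-down counts up despite real clusters. That result differs from lab to lab, so look for it in your myoblasts.

Run bait and tag-only cells under mock, Iscu and double-subunit depletion. Verify each knockdown, divide lysate and resin counts by input protein, and blot for bait and partners.

If Iscu depletion lowers counts with steady background and recovery, use that result. If counts hold or rise along with lysate iron or background, set it aside and rely on the double depletion. When that brings counts toward background with similar lysate ⁵⁵Fe, conclude that the rat particle carries the iron.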